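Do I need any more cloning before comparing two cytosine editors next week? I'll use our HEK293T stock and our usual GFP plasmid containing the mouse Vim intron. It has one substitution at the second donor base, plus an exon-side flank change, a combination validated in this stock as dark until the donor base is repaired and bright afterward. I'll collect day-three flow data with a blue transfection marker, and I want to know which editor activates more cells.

You can use the plasmid you have. Extra cloning is needed when this donor sits between consensus flanks, where any single change to its two bases leaves cells fluorescent. A sensor in that setting should start from a double mutant.

Your construct has a flank change already shown to make this very single mutant dark in your cells. That validation is what matters, since some flank changes, such as adenine to guanine at intron positions three and four, can leave a single mutant on. You also know that the repaired state is bright.

Transfect each editor in triplicate with equal amounts of reporter, guide and blue marker. Include your routine no-editor and marker-only wells, and a green positive control. At three days, gate on live, single, blue cells and set one green threshold from the no-editor wells. Compare the editors by percent green above that background, and report intensity alongside it. Go ahead next week with the single donor change.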